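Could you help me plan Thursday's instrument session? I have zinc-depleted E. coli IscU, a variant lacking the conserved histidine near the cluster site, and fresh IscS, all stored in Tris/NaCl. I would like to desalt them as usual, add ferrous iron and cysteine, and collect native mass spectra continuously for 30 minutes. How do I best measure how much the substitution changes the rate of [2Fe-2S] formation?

Your rates will reflect the desalting buffer, because assembly happens in it. Skip the usual ammonium acetate, which inhibits the IscS-driven reaction and could shrink the gap between your proteins. Desalt anaerobically into 200 mM ammonium formate, pH 8.0.

Expect some inhibition there too. Before Thursday, follow both reactions without oxygen by circular dichroism or absorbance at 456 nm, in formate and in Tris/NaCl. Compare initial slopes and confirm that the same protein leads in each. Then infuse fresh mixtures, check their progress against those traces and quote the difference as specific to formate.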